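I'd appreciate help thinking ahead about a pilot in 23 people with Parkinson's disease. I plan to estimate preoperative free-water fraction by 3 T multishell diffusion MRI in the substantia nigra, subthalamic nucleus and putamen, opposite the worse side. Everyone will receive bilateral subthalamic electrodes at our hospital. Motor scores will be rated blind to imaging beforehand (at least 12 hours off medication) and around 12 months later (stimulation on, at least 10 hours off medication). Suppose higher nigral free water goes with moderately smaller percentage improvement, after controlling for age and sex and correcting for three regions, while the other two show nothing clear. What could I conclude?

Your outcome depends partly on where the electrodes land, since a contact a couple of millimetres outside the motor subthalamic nucleus can give noticeably less benefit. To create your association, though, placement would have to be systematically worse in people with higher nigral free water. Atrophy and brain shift offer a conceivable link, but an indirect one. You adjust for age, everyone is treated at the same hospital, free water plays no part in targeting, and a year of programming compensates for small misses. Placement should therefore mostly add scatter, which tends to weaken a correlation. In your scenario the association has emerged despite that scatter, so I wouldn't change the interpretation.

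You could conclude that, in this cohort, higher preoperative nigral free water is associated with less motor improvement at one year, after accounting for age and sex. That makes it a candidate prognostic marker. Blinded ratings, comparable medication withdrawal and correction for three regions all support that reading. It is also biologically sensible, since higher free water is compatible with more advanced nigral degeneration, although the association doesn't establish a mechanism.

The size of the effect will be uncertain. With 23 people, a partial correlation of about −0.55 would have a 95% confidence interval of roughly −0.15 to −0.8, and estimates that just reach significance in small samples tend to shrink on replication. For the same reason, the unclear subthalamic and putaminal results wouldn't exclude moderate associations there, or show that the nigra is uniquely informative.

I would report the coefficients and intervals for all three regions, with a scatterplot, and present the nigral finding as preliminary. It wouldn't yet support a cutoff for selecting patients, but it would justify a larger study asking whether nigral free water improves prediction beyond levodopa responsiveness and baseline severity.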